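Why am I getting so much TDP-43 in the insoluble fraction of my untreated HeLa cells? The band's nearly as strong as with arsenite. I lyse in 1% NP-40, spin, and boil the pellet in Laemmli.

Your pellet is probably full of nuclei. NP-40 leaves them largely intact, and most TDP-43 is nuclear, so normal protein swamps the arsenite effect.

1. Lyse in RIPA containing 0.5% deoxycholate, 0.1% SDS and protease inhibitors.
2. Sonicate, or digest with Benzonase and 2 mM magnesium chloride, to release TDP-43 from chromatin and RNA.
3. Spin cold for 30 minutes at 20,000 g, or 100,000 g if available.
4. Resuspend in RIPA, spin again, and dissolve the pellet in 8 M urea with 2% SDS, without boiling.

Blot for histone H3, which should largely leave the pellet once chromatin is released, and GAPDH to check for carryover. If untreated pellets are now clean but arsenite does little, try 0.5 mM for an hour on healthy, subconfluent cells.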